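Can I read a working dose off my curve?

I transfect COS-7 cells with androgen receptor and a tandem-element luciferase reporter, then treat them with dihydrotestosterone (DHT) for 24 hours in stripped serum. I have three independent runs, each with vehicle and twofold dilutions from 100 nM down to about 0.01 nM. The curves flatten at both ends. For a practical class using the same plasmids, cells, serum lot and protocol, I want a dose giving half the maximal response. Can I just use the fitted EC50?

Fit your measured curve and use its EC50. Ordinary interpolation is right here.

Choosing a DHT dose goes wrong when someone has only a strong result at 10 nM and scales downward using the receptor's tight binding, or borrows a curve from another promoter. Transcription can rise far more steeply, and need far more hormone, than affinity suggests. In COS-7 cells, a natural PSA promoter can be strongly induced at 10 nM yet nearly silent at 1 nM, where a tandem-element reporter responds well.

Your twofold series covers the whole rise, with the very reporter and conditions the class will use. Whatever the promoter does to the response is already in your data, so proceed as usual.

1. Divide each signal by the mean vehicle signal from its own run to obtain fold induction.
2. Fit each run to fold = 1 + (maximum − 1) × c^n / (EC50^n + c^n), where c is the DHT concentration. Let the maximum, EC50 and slope n all vary.
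3. Plot the fits over the points, and make sure they follow the middle of the rise and agree reasonably between runs.
4. Take the geometric mean of the three EC50 values as your class dose. Expect a fold induction of about (maximum + 1) / 2, halfway between baseline and plateau.
5. Give each group vehicle wells, wells at that dose and wells at a plateau dose, so that they can calculate their own fraction of the maximal response.

You need no further titration or second reporter for this purpose. Laboratories have had mixed results on how much the promoter shifts the response, so your own curve is the best guide, and a rehearsal plate will let you check the chosen dose. Measure a new curve if you change the promoter, cells, serum, ligand or amount of receptor plasmid.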